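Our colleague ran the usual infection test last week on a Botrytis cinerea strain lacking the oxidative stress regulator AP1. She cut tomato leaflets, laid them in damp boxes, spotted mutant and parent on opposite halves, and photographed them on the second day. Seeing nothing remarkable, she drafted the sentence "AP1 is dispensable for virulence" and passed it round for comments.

A mutant's virulence defect depends on the leaf used to measure it. Detached tomato reveals little about antioxidant mutants, whereas AP1 loss does reduce virulence on most hosts tested, Arabidopsis being an exception. Her sentence should therefore be restricted to her assay.

To go further, she should run both strains concurrently on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis. Each of three runs needs five plants per host, with at least three inoculations per plant and strain, using ungerminated spores. She should record lesion frequency and scale droplet-corrected areas to the parent's mean for each host and run. A strain × host term, in a model accounting for plant and run, tests whether the defect varies.

Next comes RBOHD activation-impaired Arabidopsis, preferably including sod1, which has a defect there to rescue. Mutant/parent on impaired plants, divided by mutant/parent on normal plants, supports a role for host oxidants if its confidence interval exceeds one.

Independent transformants and unstressed fitness need checking too. Nobody has established why tomato is insensitive, and comparing attached with detached leaves would help.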